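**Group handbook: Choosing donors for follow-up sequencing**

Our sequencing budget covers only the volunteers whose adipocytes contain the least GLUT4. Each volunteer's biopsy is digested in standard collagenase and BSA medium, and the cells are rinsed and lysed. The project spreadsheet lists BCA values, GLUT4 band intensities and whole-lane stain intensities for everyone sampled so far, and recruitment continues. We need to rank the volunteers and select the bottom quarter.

1. Switch to BSA-free digestion and rinses before building the ranking. Rinsing alone leaves albumin that is counted as adipocyte protein. The apparent GLUT4 level equals the true level × (1 − f), where f is albumin's share of measured protein. A typical donor whose lysate is half albumin could therefore be selected by mistake.
2. Try both media on portions of one biopsy and compare cell yields, since the expectation of similar recovery has only slight support.
3. Probe existing lysates for BSA and review the quantified bands. GLUT4 runs around 54 kDa, whereas antibody caught on albumin appears at 60–65 kDa and could conceal a truly low donor.
4. Replace affected preparations where fresh tissue is available. Otherwise, reblot against a validated cellular protein, preferably actin, and rank those donors separately and provisionally. A new denominator cannot repair a false band, so exclude lanes where the two bands merge.
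5. For clean preparations, load about 10 µg, confirm that signals are linear and divide GLUT4 by total protein. Select the lowest quarter from these ratios, which now reflect the cells' own protein.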